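Dear colleague,

Five millimolar magnesium-ATP in a recording pipette removes about two thirds of the native TRPM6/TRPM7 current in mouse trophoblast stem cells. Overexpressed, these ion channels reportedly resist it. Nobody knows why, but the pattern is widespread: a protein in surplus can escape a restraint that works at ordinary levels.

Now to your plan.

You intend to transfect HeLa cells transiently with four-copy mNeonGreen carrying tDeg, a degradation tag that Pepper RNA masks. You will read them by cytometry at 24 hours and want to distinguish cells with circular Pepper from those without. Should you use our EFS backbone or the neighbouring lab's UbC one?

Your readout also depends on a restraint, and abundant protein may outrun it. Here degradation takes the place of channel inhibition. If reporter escapes, Pepper-free cells will glow, and you will underrate the aptamer.

Unlike a channel, your reporter has no native level to consult, so you must find its working range. In HEK293T cells, even the supposedly moderate EFS overshoots, probably by outpacing degradation. Expect bright controls and twofold activation there, against tenfold with UbC and sixfold with the weaker miniCMV.

For HeLa this is only a suspicion. Start with UbC, pilot it beside miniCMV with and without Pepper, and keep whichever gives the highest ratio with a nearly dark control and usable signal.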